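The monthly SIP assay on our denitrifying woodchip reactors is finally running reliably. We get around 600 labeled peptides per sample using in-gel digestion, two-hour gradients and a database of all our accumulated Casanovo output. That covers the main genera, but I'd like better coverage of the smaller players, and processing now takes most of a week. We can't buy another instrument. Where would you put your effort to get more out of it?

I'd filter the database first. Unfiltered Casanovo output slows searches, and wrong same-mass variants can outscore real peptides and still pass FDR control. Discarding those hits afterward won't restore the correct ones.

1. Deduplicate it, keep sequences scoring above 0.99, and add a reactor metagenome if possible. The best cutoff varies, so search last month's files afresh at several, comparing replicated, reference-matching labeled peptides per minor genus.
2. Run Casanovo on a GPU, using only good spectra from unlabeled or lightly labeled material left unidentified by a fast search such as Sage.
3. Compare SP3 or S-Trap with your gels on a split sample. Either saves a day or so, but keep the gels if humics carry through.
4. Spend any saved instrument time on six to eight high-pH fractions of a pooled unlabeled sample, then build an inclusion list for the minor genera.

Keep the two-hour gradients, and overlap old and new methods for one month to preserve your time series.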